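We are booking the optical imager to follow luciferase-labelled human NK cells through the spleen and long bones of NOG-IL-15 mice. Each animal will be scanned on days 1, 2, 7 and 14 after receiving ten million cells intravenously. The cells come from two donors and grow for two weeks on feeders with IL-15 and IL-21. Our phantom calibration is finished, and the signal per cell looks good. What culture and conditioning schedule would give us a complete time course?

The usual approach is to supply cytokines until harvest, but the cells then arrive activated and can cause acute weight loss in irradiated IL-15 transgenic mice. This strikes at 24–48 hours, just when you will be anaesthetising them for scans, and one donor's group may suffer far more than the other.

Plan backwards from injection on culture day 14. On day 10, give 0.9 Gy, a starting dose to confirm locally, since this strain tolerates 1.5 Gy poorly. On day 12, wash both cultures and reseed them with no cytokines at all, not even IL-15. Grow extra beforehand, and dose by the viable count at harvest.

Published experience is sparse and inconsistent, so run a small pilot of each donor with irradiation-only controls and daily weights. If the cells still cause losses, extend the rest towards four days for both donors, provided viability holds.

Blood and spleen engraftment should be preserved, but the effect on marrow homing is unknown. Because you are imaging bones, include a closely monitored unrested group with clear humane endpoints.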